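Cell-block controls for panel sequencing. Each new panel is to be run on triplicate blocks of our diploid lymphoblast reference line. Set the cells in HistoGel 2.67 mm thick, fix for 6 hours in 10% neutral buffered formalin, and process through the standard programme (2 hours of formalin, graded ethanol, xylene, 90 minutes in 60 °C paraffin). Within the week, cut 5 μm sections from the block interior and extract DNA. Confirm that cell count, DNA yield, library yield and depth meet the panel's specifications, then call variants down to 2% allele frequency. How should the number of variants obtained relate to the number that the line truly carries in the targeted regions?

Let's follow the DNA through the block. HistoGel brings brief warmth and a porous matrix that formalin readily crosses at 2.67 mm. Formalin crosslinks DNA and promotes cytosine deamination, which can read as C-to-T changes, but we have only eight hours in total, with buffering to limit acid damage. Ethanol and xylene mainly remove water and lipid, and 90 minutes at 60 °C is mild for dehydrated material. Prompt interior sectioning avoids both prolonged storage and the exposed surface.

Could the remaining damage reach 2%? With, say, 1,000 independent molecules covering a site, about twenty would need the same error. Scattered lesions from this treatment should fall well below that. The risk rises when very few molecules are amplified, so depth alone would not reassure us, but adequate cell count, DNA yield and library yield make that bottleneck unlikely.

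Meanwhile, our diploid line's inherited variants sit near 50% or 100%, far above the threshold, so modest DNA losses should not hide them.

We should therefore obtain a count close to the true number in the well-covered target regions, much as we would from unfixed cells. A few borderline calls or misses in difficult sequence are possible, but we should not expect substantial inflation from processing.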